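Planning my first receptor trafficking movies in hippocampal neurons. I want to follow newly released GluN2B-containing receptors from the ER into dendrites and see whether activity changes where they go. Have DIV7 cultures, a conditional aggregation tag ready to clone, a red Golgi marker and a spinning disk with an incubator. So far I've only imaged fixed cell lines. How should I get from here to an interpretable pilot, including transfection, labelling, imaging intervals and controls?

I'd establish release in fixed cells first, then make movies, and add activity last. Your DIV7 cultures will probably be too old once cloning is validated, so use them to practise transfection and live imaging with the Golgi marker.

- Build GluN2B with a signal peptide, typically four aggregation domains, a furin site and an extracellular HaloTag or mEGFP, leaving the C-terminus free. Avoid pHluorin here, since it dims in acidic compartments. Check retention and release in HEK cells with GluN1, protecting them with APV.

- Transfect neurons around DIV12 to 14, starting with 0.5 to 1 µg total DNA and 1 to 2 µl Lipofectamine 2000 per well of a 24-well plate. Include GluN1 and only a little Golgi marker. Return them to conditioned medium and image modest expressers 24 to 48 hours later.

- Label Halo with about 100 nM JF646 ligand for 15 to 30 minutes and wash. For FM domains, release with about 1 µM D/D solubiliser. Fix at 0, 30, 60, 120 and 240 minutes to find your window, with surface staining on sister coverslips.

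- Image at 37°C with CO2, focus lock and a 60x or 100x objective. Take small stacks every 3 to 5 minutes for redistribution, and one-minute, single-plane bursts at 1 to 2 frames per second for carriers. Bleaching a dendritic segment helps reveal carriers against the ER background. Reduce light if dendrites bead.

- Include no-ligand cells for leak, brefeldin A for an export block, and unimaged fields for light damage.

For activity, compare vehicle, 1 µM TTX and 20 to 40 µM bicuculline, added at release, and confirm the effect with calcium imaging in sister wells. Choose one main readout beforehand, such as puncta density against distance from the soma. Five to ten neurons per condition is enough initially, then repeat across three preparations.

Many dendrites lack conventional Golgi outposts, so don't discard receptor puncta just because they miss your red marker.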